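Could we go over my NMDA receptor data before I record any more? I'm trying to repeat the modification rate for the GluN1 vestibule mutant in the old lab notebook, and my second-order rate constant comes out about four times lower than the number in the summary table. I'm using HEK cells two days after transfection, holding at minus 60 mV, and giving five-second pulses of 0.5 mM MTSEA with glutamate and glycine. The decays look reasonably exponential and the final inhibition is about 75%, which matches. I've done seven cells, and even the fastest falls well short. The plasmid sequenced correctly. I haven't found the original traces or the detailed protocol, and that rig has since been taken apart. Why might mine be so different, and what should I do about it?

I suspect hydrolysed MTSEA, which would slow the rate without changing the final inhibition. I would check these in order:

1. Recheck the calculation, using 1/(tau × concentration) with tau in cumulative exposure time, excluding washes.
2. MTSEA decays over minutes in saline. Keep a fresh stock in ice-cold water and dilute immediately before applying it, flushing the line.
3. Measure solution exchange around a cell, since slow delivery shortens five-second pulses. Preapply saturating agonists.
4. The old conditions may have differed. Voltage, pH, magnesium and trace zinc can all affect access or gating. If slow cysteine exposure limits modification, using more MTSEA than they did would also lower your apparent rate constant.

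Then record three cells with fresh reagent and verified exchange, and three at 0.1 mM. If tau rises fivefold, your rate constant holds, so use your value and report the conditions. If it rises much less, fit tau against 1/concentration and report the slope and intercept (the minimum tau) instead. An untraceable table entry could itself be wrong.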